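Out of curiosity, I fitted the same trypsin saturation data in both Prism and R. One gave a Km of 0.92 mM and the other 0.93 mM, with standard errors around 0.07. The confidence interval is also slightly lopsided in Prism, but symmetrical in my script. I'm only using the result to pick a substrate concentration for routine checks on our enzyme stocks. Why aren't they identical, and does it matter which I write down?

It doesn't matter which you write down. The 0.01 mM difference is only a seventh of the standard error, so the two fits agree. I'd record Km = 0.9 mM (SE 0.07), along with the program, substrate, buffer, pH and temperature.

There are two ordinary things going on:

1. The estimates probably differ through rounding or a small difference in setup. Values of 0.924 and 0.926, for instance, would display as 0.92 and 0.93. Otherwise, one fit may use rounded input data, replicate means instead of individual points, or different weighting. Both programs also approach the answer iteratively and stop at slightly different points, although that usually affects only later decimal places.

2. The intervals are almost certainly calculated differently. Recent versions of Prism default to profile likelihood intervals, which follow how the fit worsens on either side of the best value. For Km, these usually extend a little further upwards. Your script is probably using the estimate plus or minus about two standard errors, which is symmetrical by construction. The profile interval is slightly more accurate, so use that if you quote one.

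If you're curious to see them match, display more digits and run confint() on your nls fit in R, which should give an interval very close to Prism's. There's no need to refit anything for your purposes.

For the stock checks, I'd use about 5 mM substrate if solubility and cost allow, and if your curve shows no inhibition there. That gives roughly 84% of Vmax with either Km, and a 10% error in substrate concentration shifts the rate by less than 2%. If your substrate is BAPNA, which tends to precipitate at a few millimolar, 1 mM is fine for comparing stocks as long as you prepare it consistently.

Keep the temperature and any DMSO content fixed, and run a frozen reference aliquot of trypsin alongside, so you can tell a fading stock from an assay that's having an off day.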